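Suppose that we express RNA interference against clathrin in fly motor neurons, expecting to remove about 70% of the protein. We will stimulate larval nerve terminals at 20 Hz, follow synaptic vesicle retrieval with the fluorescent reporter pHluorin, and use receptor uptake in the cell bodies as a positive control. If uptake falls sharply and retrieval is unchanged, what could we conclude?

The protein is only partly removed, and one process is being used to vouch for another. A process that runs at full speed on a fraction of its machinery shows nothing until the surplus is gone. Bloodstream trypanosomes, for example, can lose most of their mitochondrial ATPase and grow normally, although near-complete loss kills them.

Here the remaining 30% might supply everything that the terminal needs, while falling short for receptor uptake. We could then mistake a clathrin-dependent process for an independent one.

In cultured mouse hippocampal neurons, retrieval can be nearly normal with a quarter of the clathrin left, when transferrin uptake is largely lost, yet collapse at about an eighth, even at body temperature. Laboratories disagree on this, and in flies it is a suspicion to be checked. Use stronger or longer knockdowns to build a series reaching at least 90% loss. Measure residual clathrin by immunostaining at each step, and plot uptake and retrieval against it separately. Until then, conclude only that retrieval tolerates the depletion achieved.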